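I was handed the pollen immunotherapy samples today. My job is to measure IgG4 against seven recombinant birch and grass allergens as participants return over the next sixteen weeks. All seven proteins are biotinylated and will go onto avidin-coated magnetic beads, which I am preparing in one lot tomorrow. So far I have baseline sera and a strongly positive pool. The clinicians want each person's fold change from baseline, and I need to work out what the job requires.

Each reading comes from antibody binding whatever state the allergen is in that day. Weeks of refrigeration could shift my allergens' signals in opposite directions, creating fold changes that no common correction removes. I'll therefore freeze one-run portions at −80°C straight after blocking, in ordinary storage buffer, and thaw each only once. Freezing is unproven for these proteins, so I'll compare frozen and chilled beads with triplicate titrations after 24 hours, coupling fresh wherever they disagree. Then I'll track each allergen using freshly thawed positive pool on every plate.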